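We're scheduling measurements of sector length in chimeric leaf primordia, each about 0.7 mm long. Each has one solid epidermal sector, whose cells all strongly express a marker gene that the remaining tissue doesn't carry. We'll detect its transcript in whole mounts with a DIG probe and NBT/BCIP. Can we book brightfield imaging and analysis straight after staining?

Reading an edge from a stain is risky when sparse sources lie beyond the main mass, because they can go unseen. SPCH is such a case. Colour detection can miss its isolated distal cells, probably through lower sensitivity, reducing its apparent reach and overlap with MUTE. Its boundaries need tyramide fluorescence, two days of Calcofluor in ClearSee, and confocal time.

That error requires outlying cells to miss, and you have none. Your expressing cells form one strong block, and their neighbours lack the gene. Book the brightfield session as intended, and measure each sector from one end of the colour to the other.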